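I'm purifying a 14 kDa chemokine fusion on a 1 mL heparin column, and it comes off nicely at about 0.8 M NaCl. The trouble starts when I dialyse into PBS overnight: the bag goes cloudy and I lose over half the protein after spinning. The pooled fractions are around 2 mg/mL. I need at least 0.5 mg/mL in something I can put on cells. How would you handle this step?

I would skip the dialysis, dilute the pool to about 1 mg/mL with elution buffer, and desalt quickly. Chemokines often aggregate as salt falls, and phosphate can make this worse.

1. Screen 50 µL samples first, exchanging into 20 mM HEPES, pH 7.4, with 150 mM NaCl, 300 mM NaCl, or 150 mM NaCl plus 50 mM each of arginine and glutamate. If the fusion's pI is near 7.4, move the pH at least one unit away.
2. Leave them overnight at 4 °C, spin, and measure the supernatant A280.
3. Exchange the rest into the simplest buffer that works. A PD-10 takes 2.5 mL and returns 3.5 mL, giving about 0.6–0.7 mg/mL without concentrating.
4. Sterilise through a low-binding 0.22 µm filter, remeasure, and snap-freeze aliquots, checking one after thawing.

The stock needn't be isotonic: 300 mM NaCl diluted 1:100 adds only about 1.5 mM to the medium's salt concentration. At that dilution, even your present eluate is usually fine with a matched buffer control.

If the cells must see 0.5 mg/mL itself, aim for an isotonic buffer. If everything precipitates, try 20 mM acetate at pH 5 for the stock, pI permitting, or change the fusion partner. For protein from E. coli, check endotoxin before using it on cells.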